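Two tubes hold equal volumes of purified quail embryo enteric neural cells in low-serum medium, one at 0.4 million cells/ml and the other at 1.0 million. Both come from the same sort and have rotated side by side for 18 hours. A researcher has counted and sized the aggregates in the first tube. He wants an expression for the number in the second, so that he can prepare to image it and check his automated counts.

Begin with where the cells go. A volume V at density C contains CV cells. They scarcely divide overnight, so if a fraction f joins aggregates, those aggregates contain fCV cells altogether.

A round aggregate of diameter d, packed with p cells per unit volume, contains pπd³/6 cells. Adding over N aggregates gives

fCV = N × p × (π/6) × mean(d³).

Each diameter must be cubed before averaging, because large aggregates hold a disproportionate share of the cells. Write this equation for each tube and divide. Equal volume and packing cancel, leaving

N2/N1 = (C2/C1) × (f2/f1) × mean(d1³)/mean(d2³).

The first factor is 2.5. It is tempting to set the last to one, since these aggregates restrict their own growth as crest cells form a poorly adhesive surface around the neurons. That simplification is reasonable only from roughly 0.2 to 0.5 million cells/ml. At higher densities, expect diameter to fall, despite the more frequent collisions. One untested explanation is that many clusters arise together, use up the single cells and then merge poorly.

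The last factor should therefore exceed one, and the cube makes it influential. With equal incorporation, a hypothetical 10% reduction in diameter gives 2.5/0.9³, or about 3.4 times the count. A 25% reduction gives nearly six times.

The algebra cannot supply the reduction, and the evidence for it is limited, so he must measure it. He should start at 20× phase contrast, size at least 50 aggregates per tube under the same preset rules, and record small or loose clusters separately. A size cutoff chosen for the first tube could reject real aggregates in the second.

He can then insert the mean cubes and compare the prediction with a tiled count of the whole sample. A shortfall suggests that f2 is below f1, which he can check by looking for dead and free cells. Independent preparations will show whether the trend holds.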